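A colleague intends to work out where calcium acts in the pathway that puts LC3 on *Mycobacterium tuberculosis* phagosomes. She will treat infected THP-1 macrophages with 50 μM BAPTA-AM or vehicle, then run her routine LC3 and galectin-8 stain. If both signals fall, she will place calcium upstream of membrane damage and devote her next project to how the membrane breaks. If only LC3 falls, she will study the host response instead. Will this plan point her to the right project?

As written, the plan will send her towards the first project for the wrong reason. In these cells, 50 μM BAPTA-AM markedly reduces LC3-positive structures and eliminates galectin-8 recruitment, but the phagosomes go on being damaged. Both of her readouts respond to calcium chelation, so their joint decline cannot show that the membrane was spared. She needs galectin-3, which continues to label those phagosomes.

I recommend these revisions:

1. Infect at MOI 2 and allow 2 hours for uptake. Add vehicle, 50 μM BAPTA-AM or 50 μM EGTA-AM, then fix half an hour later. EGTA-AM offers a slower chelator that preserves galectin-8 recruitment. Include Mtb ΔRD1 to show what labelling looks like with little damage.
2. Add galectin-3 to the panel, so that both galectins and LC3 are seen in the same cells.
3. Define damage by galectin-3 in every group, vehicle included, whether or not galectin-8 is present. This is the decisive change. Using galectin-8 for controls, or accepting either galectin as positive, would give the controls a more sensitive test than the BAPTA-AM cells.
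4. Calculate the share of bacterial compartments that carry galectin-3, and then the share of those that also carry LC3. The first shows whether damage persists, and the second shows whether recognisably damaged phagosomes still acquire LC3.
5. Plot galectin-8 by itself as another calcium-dependent response. Give total LC3 counts too, because galectin-3 misses some LC3-positive phagosomes.

She should expect galectin-3 labelling to rise with BAPTA-AM in THP-1 cells. How faithfully it tracks the amount of damage remains open, so the rise does not justify saying that chelation worsens leakage.

Her decision rule should then be rewritten. If LC3 falls while galectin-3 labelling persists, she should pursue calcium's role in the host response to damage, however completely galectin-8 vanishes.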